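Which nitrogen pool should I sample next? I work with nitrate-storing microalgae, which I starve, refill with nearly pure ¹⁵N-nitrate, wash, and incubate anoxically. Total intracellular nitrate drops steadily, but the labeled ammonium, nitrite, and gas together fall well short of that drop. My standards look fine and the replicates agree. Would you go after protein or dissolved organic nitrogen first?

**Best answer:** I would first analyze the isotopes in the nitrate your cells started with. Starvation can leave plenty of ordinary nitrate inside, where washing cannot reach it. Even with nearly pure tracer, the refilled store may be only half labeled. You would then be counting all the consumption and just half the production.

Take three or more samples of washed cells at time zero and extract them by repeated freezing and thawing. Measure total nitrate and ¹⁵N-nitrate in the same extracts, allowing for adhering medium. Then calculate:

f = ¹⁵N-nitrate / total nitrate

Yield = rise in product excess ¹⁵N / (f × fall in total stored nitrate)

For N₂, use excess mass 29 plus twice excess mass 30. Add up the yields, carry through the error in f, and pursue organic nitrogen if a significant shortfall remains. Do this for every batch, and remeasure f over time if cells could take up external nitrate.

Frozen starting material will do for a finished run. Without any, present your yields as lower bounds and show how they change across plausible fractions.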